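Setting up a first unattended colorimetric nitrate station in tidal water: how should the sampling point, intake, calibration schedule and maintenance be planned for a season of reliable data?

Aim for hourly readings from a well-mixed channel, through a short plastic intake, with daily standard checks and a visit every one to two weeks. Before committing to a spot, compare nitrate and salinity across the channel and with depth over a full tide. Choose somewhere safely accessible, away from outfalls and submerged at the lowest spring tide.

Hang the intake 0.5 to 1 m below a float, or fix it to a piling if the water is shallow and mixed, keeping it at least 0.5 m off the bed. Use opaque, narrow tubing, a coarse screen and a 0.45 µm filter, adding a prefilter in muddy water. Flush at least three times the line and filter volume before each reading.

Keep copper, brass and copper antifouling paint away from the sampled water. Leached copper can bias nitrate badly low with either cadmium or vanadium reduction, probably because Cu(I) destroys the intermediate that forms the Griess dye. Clean standards can miss this even when drawn through the intake, so test any antifouling part against an all-plastic intake in freshly collected site water, across the salinity range and with realistic standing times.

Calibrate with five standards across the expected range before and after deployment, checking the salt effect at both salinity extremes. Run a blank and an onboard standard every 6 to 12 hours, and an independent check daily. The method measures nitrate plus nitrite, so measure nitrite in your grabs. With cadmium reduction, compare equal nitrate and nitrite standards and service the column below about 90% efficiency. Vanadium avoids the column and often suits long deployments better, but needs more heating power.

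Visit weekly until you know the fouling rate. Clean the screen, change filters, check flow and power, and remove the waste. Keep reagents cool and dark, replacing them about monthly and pump tubing every one to three months. Take grabs beside the intake, timed to readings before and after cleaning, then filter and freeze them. These catch intake faults that onboard standards miss, so investigate persistent differences above about 10%.

Log salinity, temperature and water level alongside, and telemeter the standards and battery voltage. Run everything for a fortnight somewhere convenient first, while leaks are still easy to fix.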